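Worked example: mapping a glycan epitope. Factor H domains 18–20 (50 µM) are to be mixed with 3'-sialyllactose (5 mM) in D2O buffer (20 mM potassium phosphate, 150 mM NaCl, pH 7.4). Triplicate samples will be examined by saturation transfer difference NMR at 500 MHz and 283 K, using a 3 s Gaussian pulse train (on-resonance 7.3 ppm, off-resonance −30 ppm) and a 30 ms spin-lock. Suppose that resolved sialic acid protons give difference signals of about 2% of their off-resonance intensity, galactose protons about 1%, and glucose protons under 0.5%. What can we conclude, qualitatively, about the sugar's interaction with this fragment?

A difference signal arises when sugar picks up saturation from the protein and carries it into solution. With a 100-fold ligand excess, at most about 1% of the sugar is bound at once for a single site. For an illustrative Kd of 1–10 mM, roughly 30–80% of the protein is occupied. Such weak complexes typically exchange hundreds of times per second or faster, against proton relaxation of roughly once per second, so each site can label many molecules during 3 s. Signals of 1–2% are therefore reasonable.

The main alternative is direct irradiation of the sugar. Its nearest nonexchangeable proton, the glucose alpha anomeric proton near 5.2 ppm, lies about 1,050 Hz from the irradiation frequency. A typical 50 ms Gaussian pulse acts over tens of hertz, more than tenfold narrower than that gap. The acetamido NH near 8 ppm would be closer, but it is replaced by deuterium in this buffer. Direct saturation should thus be negligible at ordinary powers. It would also favour the glucose anomeric proton, whereas the strongest signals belong to sialic acid, whose resonances lie farther away.

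Relaxation could also bias the map. A 3 s saturation is longer than typical sugar T1 values of roughly 0.5–1.5 s, so signals approach plateaus that favour slowly relaxing protons. This can reorder individual protons and makes the twofold difference between sialic acid and galactose approximate. It is unlikely to create a gradient of more than fourfold across the residues, especially as the mobile glucose end is unlikely to relax much faster than the rest.

The results support reversible binding of 3'-sialyllactose to domains 18–20, with sialic acid making the closest contacts, galactose contributing less, and glucose lying mostly away from the protein. This is a sound qualitative epitope map, although the percentages give neither distances nor an affinity.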